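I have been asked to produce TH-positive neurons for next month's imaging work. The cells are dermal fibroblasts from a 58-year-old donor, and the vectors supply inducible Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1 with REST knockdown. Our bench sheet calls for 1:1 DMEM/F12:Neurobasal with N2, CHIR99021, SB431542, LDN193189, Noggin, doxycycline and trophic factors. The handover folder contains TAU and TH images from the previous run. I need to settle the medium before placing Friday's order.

The usual approach is to support the transcription factors with CHIR99021 and SMAD inhibitors, and its flaw is that it does not suit every starting cell. In human glial progenitors, CHIR99021 lowers TH efficiency while TAU staining still looks fine. For those cells I would use B27/Neurobasal with doxycycline and trophic factors and drop the whole cocktail.

My cells are adult skin fibroblasts, however, so that problem does not arise. They depend on the cocktail for a good neuronal yield, and removing CHIR99021 alone would cost me TH-positive cells. The sheet already lists what suits them, which is the mixed base with N2, the cocktail without valproate, and all six transcription factors.

I will order everything as written and run the conversion as usual, keeping doxycycline in throughout. At the endpoint I will count TH-positive cells per well and among TAU-positive neurons. When I hand over the plates, I will describe them simply as TH-positive, since converted fibroblasts can carry that marker without releasing detectable dopamine.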